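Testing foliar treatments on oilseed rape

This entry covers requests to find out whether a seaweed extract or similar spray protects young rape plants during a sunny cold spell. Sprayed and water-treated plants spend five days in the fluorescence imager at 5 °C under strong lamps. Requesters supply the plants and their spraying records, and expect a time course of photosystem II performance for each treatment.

1. Increase the light gradually, allow a day of acclimation, and record one warm day. This separates the response to light from the response to cooling.
2. Record minimum and maximum fluorescence before each dawn. Fv/Fm = (Fm − Fo)/Fm tracks inhibition that lasts overnight.
3. **Start with daytime readings 60 minutes apart.** Faster saturating pulses can substantially inhibit chilled Arabidopsis, possibly because repair is slow. Their tiny share of the daily light is no assurance of safety, and you could end up scoring protection against the imager.
4. End any daytime dark relaxation after two minutes. Most fast quenching has relaxed by then, and longer darkness may itself cause stress.
5. Give extra plants from both treatments the same cold and light, but only predawn pulses. The hourly limit is weakly documented and may differ in rape.
6. Compare those plants with the main set, using Fv/Fm daily and operating efficiency once at the finish. Widen the spacing if the main set lags. Narrow it only after a five-day pilot at the faster rate, with your pulse settings, shows no penalty.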